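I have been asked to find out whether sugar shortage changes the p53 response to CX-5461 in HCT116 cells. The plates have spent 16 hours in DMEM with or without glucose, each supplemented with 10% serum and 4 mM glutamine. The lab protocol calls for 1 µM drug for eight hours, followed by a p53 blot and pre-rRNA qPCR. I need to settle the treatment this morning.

Is there a reason to distrust the normal dose? There would be if these cells were short of glutamine. In that state, 1 µM can leave pre-rRNA undepleted and p53 flat, even though synthesis of uL5 and uL18 carries on. I would then have to titrate towards 10 µM before saying anything about blocked signalling.

Both of my media contain 4 mM glutamine, however, and removing glucose alone is not known to produce that resistance. Serum and the other amino acids are present too, so this is not total starvation. Raising the dose would add to the risk of topoisomerase II effects for no clear benefit.

I will follow the protocol, giving vehicle or 1 µM for eight hours in each medium and harvesting protein and RNA from matched wells. I will amplify the 5′ external transcribed spacer and express both readouts relative to the vehicle from the same medium. Comparing those fold changes across independent repeats will answer the glucose question.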